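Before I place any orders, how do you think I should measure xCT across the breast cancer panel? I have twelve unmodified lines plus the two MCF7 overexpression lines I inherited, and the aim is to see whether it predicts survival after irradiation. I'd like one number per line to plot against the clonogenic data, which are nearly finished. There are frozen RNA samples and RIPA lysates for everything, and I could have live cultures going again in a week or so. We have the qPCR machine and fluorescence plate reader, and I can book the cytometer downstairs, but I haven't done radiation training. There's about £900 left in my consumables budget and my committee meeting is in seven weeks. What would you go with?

I'd measure xCT activity by cystine-dependent glutamate release on your plate reader, since RNA and protein don't always track transport.

1. Thaw the lines and order an Amplex Red glutamate kit and erastin, which should fit your budget.
2. Seed about 20,000 cells per well in 96-well plates, using your clonogenic medium.
3. Next day, wash and incubate triplicates in glucose-containing HBSS with no cystine, 200 µM cystine, or cystine plus 10 µM erastin. Pilot 30 to 120 minutes to find the linear range.
4. Plot erastin-sensitive release per minute per mg protein, averaged over three days. Show the MCF7 overexpressers separately, as they aren't independent lines.

Allow four weeks. If the assay isn't working by week three, blot your lysates with a knockout-validated antibody, keeping qPCR as supporting evidence. Fit only the twelve unmodified lines, where band intensity should broadly track transport. The overexpressers' bands may overstate their activity, probably because added xCT competes for its partner CD98hc to reach the surface.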